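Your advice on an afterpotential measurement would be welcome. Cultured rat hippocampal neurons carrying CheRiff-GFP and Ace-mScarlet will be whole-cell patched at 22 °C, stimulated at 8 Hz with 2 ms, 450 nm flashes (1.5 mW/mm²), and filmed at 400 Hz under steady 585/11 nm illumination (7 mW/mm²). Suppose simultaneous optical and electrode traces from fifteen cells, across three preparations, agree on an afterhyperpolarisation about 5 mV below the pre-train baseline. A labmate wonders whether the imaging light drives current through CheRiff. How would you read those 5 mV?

I'll start with the yellow light, since any current it drove would change the real voltage and appear in both traces, so their agreement can't answer your labmate. However, CheRiff peaks near 460 nm, and a narrow band at 585 nm lies far down its red tail. At 7 mW/mm², I'd expect a small inward current, worth roughly a few millivolts at most. It flows before and after the train, so baseline subtraction largely removes it.

Could the flashes desensitise that current, leaving a dip that mimics an afterhyperpolarisation? They would have to remove a full 5 mV of standing depolarisation, and losing a fraction of an already small current is unlikely to do that. The flash-driven current itself is depolarising and decays within tens of milliseconds.

From membrane to camera, bleaching or blue-induced changes in mScarlet could distort the fluorescence, but neither would produce a matching electrode deflection.

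I'd therefore read the 5 mV as a real afterhyperpolarisation, faithfully reported by the sensor and of ordinary size for potassium currents and sodium pump activity after a spike train. Switching the yellow light on during voltage clamp would give your labmate a number, but I wouldn't expect it to change that reading.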